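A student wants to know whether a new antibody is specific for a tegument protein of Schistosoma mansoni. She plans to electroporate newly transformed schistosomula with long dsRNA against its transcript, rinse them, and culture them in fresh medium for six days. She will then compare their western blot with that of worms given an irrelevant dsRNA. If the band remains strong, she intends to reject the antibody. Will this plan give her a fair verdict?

A band fades in such a blot only after the transcript has been lowered and the existing protein has turned over or been diluted. The blot therefore reports on the knockdown as well as on the antibody.

**1. Why might her plan reject a good antibody?**

A pulse followed at once by a rinse lowers tegument transcripts by only about half. Worms with half their message can still make plenty of protein, so even a perfectly specific antibody could give a strong band. Worms that simply sit in dsRNA for six days lose more than three quarters of these transcripts, and pulsing them as well brings no evident benefit. Her rinse discards the dsRNA on which strong knockdown depends.

**2. How should she prepare the worms?**

She should omit the pulse and place about 400 fresh schistosomula in each 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml long dsRNA, leaving it there for six days. She needs matching irrelevant-dsRNA cultures and enough wells for both RNA and protein. Going above 90 µg/ml would harm the worms without deepening the knockdown.

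Because laboratories differ in what they get from these methods, she should run her original protocol alongside, with its own control, in at least two batches. Day-six qPCR will show whether soaking is adequate and at least as strong. If it is, she can drop electroporation.

**3. When can she judge the antibody?**

She should first confirm a large fall in the transcript, then blot equal amounts of protein from the same batches, with a loading control. A band that fades with the target dsRNA supports specificity. One that persists could be a cross-reaction or a long-lived protein, and would call for an independent test such as immunoprecipitation with mass spectrometry. She should set up the soaked cultures now and hold her verdict until she has the qPCR and the blot together.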